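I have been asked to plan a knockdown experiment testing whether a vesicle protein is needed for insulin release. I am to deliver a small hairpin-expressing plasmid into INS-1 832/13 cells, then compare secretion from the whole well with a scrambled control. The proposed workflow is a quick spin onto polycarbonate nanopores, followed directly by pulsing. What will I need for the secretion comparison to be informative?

Very little plasmid enters just-spun INS-1 cells through ordinary polycarbonate pores, with or without PVP. My wells would then contain mostly unmodified cells, and I could mistake normal secretion for evidence that the protein is dispensable. I can't fix that with fibronectin, which performs about as poorly. Alumina is what brings delivery up sharply. I'll verify knockdown before interpreting secretion, but my first job is to send PVP-coated membranes for atomic layer deposition, about 12 nm of alumina at 90 °C, for both hairpin and control wells.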